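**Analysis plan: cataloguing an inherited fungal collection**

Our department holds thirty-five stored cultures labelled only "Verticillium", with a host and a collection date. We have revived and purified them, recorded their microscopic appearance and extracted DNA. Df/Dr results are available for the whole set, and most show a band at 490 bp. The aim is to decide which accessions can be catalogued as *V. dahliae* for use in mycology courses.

We will sequence ITS with ITS1/ITS4 before assigning any species name, including where band, host and morphology agree. Such agreement is insufficient because *Gibellulopsis nigrescens*, once classed as *Verticillium*, has a similar appearance and overlapping hosts, and can yield the same band. Reads will be placed in a bootstrapped tree alongside authenticated *Verticillium* and *G. nigrescens* references, and a clean sequence will overrule Df/Dr. Acceptance will require grouping with *V. dahliae* and a negative A1f/A1r test for *V. longisporum*, with a working positive control. Positives lacking a sequence will remain presumptive.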